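It seems obvious to a bacteriologist that a mutant no longer protected from an antibiotic by the usual dose of indole has lost a necessary gene. Yet protection may return at a higher or lower dose, possibly because the mutation rebalances indole's helpful and stressful effects. Each strain needs its own dose curve.

Software has working ranges too. Lightly cleaned RNA sequencing reads serve some transcript assemblers well, while another recovers far fewer genes, probably because it tolerates residual errors poorly. Its performance improves with stricter cleaning. In either field, a default borrowed from one candidate can misrepresent the next.

Worked case

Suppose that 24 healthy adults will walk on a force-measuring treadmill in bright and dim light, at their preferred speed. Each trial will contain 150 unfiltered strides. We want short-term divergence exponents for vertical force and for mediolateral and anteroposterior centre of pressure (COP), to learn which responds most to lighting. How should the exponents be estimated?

Three different signals must pass through one analysis, and any fixed setting will suit them unequally. The signals correspond to the strains, and the fitting interval to the dose. An interval long enough for COP would dilute the vertical slope with plateau. One chosen for vertical force would omit most of the COP rise. Either could make a responsive signal appear indifferent to lighting.

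The rapid rise occupies about 0.5–0.75 stride for vertical force, 1.5–2 strides for mediolateral COP, and longer for anteroposterior COP, durations that waveform period does not predict. Let each curve therefore set its own interval. Resample to 200 points per stride, choose each signal's embedding delay separately, and plot mean log separation until it levels off. Subtract the starting value from the maximum, and fit between 10% and 90% of that rise. The slope is the exponent per stride. Overlay every fit, and reject this rule wherever a prolonged, gradual climb makes up most of the height.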